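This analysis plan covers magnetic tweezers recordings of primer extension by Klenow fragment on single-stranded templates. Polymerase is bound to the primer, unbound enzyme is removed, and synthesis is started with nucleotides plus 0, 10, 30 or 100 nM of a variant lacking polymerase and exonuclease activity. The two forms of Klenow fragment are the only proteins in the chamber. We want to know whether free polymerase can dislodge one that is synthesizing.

The standard analysis treats inactive enzyme purely as a competitor and reads displacement from shortened runs. That can mislead at a replication fork, where the added protein may bind and stabilize the helicase, offsetting any shortening. Our chamber holds only a monomeric polymerase and its variant, so there is no helicase or partner complex to stabilize. We will therefore use the standard analysis.

We will estimate resolution from inactive tethers, omit unresolved bins and fit an exponential to uninterrupted run lengths at each concentration c. If baseline runs are too short to resolve, we will report that and fit no rate. Otherwise, using mean length L and speed v, we will fit v/L = k₀ + k_ex·c, with a single spontaneous stopping rate k₀. Confidence intervals will come from resampling tethers.

A positive slope will be reported as the displacement rate constant k_ex. Binding to a primer that has already been vacated cannot produce that slope, since the run has ended by then. A slope indistinguishable from zero will give an upper bound on displacement up to 100 nM.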